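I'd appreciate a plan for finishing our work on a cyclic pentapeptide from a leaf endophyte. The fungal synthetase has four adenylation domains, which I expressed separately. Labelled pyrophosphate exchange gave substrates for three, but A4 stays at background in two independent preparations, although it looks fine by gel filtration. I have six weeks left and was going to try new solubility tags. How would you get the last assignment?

Put the tags aside and run your present A4 through a hydroxylamine trapping screen. Both preparations were judged by an assay that works only if the adenylate can be driven back to ATP. If A4 hardly runs backwards, a third preparation will look just as blank. Hydroxylamine captures the adenylate as it forms, so reversal is unnecessary. There is too little evidence to give you odds, but finding out takes about a day.

1. Set up the entire panel, pairing every amino acid with a tube lacking enzyme. Add a control with A4 but no amino acid. Reserve any hydroxamate substrates for mass spectrometry, because they colour the iron reagent themselves.
2. Use 10 µM A4, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂ and 150 mM hydroxylamine in 300 µL of 75 mM Tris, all adjusted to pH 8. Hold at 30 °C for 16 hours.
3. Stop with the same volume of 10% ferric chloride hexahydrate plus 3.3% trichloroacetic acid in 0.7 M HCl. Pellet the precipitate and read the liquid at 540 nm.
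4. Deduct the paired blanks and rank by 100 × net signal / highest net signal. Pursue the winner only if it is well above the control. Measure initial rates if the runner-up is close.
5. Prepare A4 with its own phosphopantetheinylated thiolation domain. Incubate with magnesium and roughly two equivalents each of candidate and ATP, then measure intact mass. One residue adds the amino acid mass less 18.01 Da. Avoid screening concentrations here, since some domains then carry several residues and you could reject a correct assignment.
6. Match all four assignments to the peptide. Five residues from four domains is plausible, because one domain may act repeatedly.

Should trapping also be negative, investigate missing substrates, folding and boundaries. Including the upstream condensation domain may then help stability.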